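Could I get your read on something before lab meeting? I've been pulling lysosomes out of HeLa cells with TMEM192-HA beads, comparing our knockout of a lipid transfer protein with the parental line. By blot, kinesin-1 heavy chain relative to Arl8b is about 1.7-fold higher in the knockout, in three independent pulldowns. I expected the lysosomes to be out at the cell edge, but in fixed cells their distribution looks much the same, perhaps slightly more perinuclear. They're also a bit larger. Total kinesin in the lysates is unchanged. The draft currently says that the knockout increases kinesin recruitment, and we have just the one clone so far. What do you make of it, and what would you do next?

The difference may be real, but "increases kinesin recruitment" goes beyond the data. For now I'd write "the ratio of kinesin-1 to Arl8b is higher in lysosome pulldowns from one knockout clone." Arl8b helps recruit kinesin-1 and could itself respond to altered lipids, so a drop in Arl8b would give the same result.

I'd work in this order:

- Before lab meeting, plot the raw kinesin and Arl8b signals separately. Then normalize both to LAMP1 and TMEM192-HA, checking that tag expression matches between lines.
- Include an untagged control pulldown and ER and mitochondrial markers, since altered contacts could bring along other kinesin-bearing membranes.
- Rescue with the wild-type protein, ideally alongside a transfer-dead mutant, and test a second clone or knockout pool. Clonal variation alone could give 1.7-fold.
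- If it holds, blot for SKIP and dynein, and track lysosomes live at about two frames per second for run frequency and direction.

The distribution doesn't contradict the blot. Bound kinesin can be inactive, dynein may have risen too, and larger lysosomes tend to move less readily. A useful challenge is acetate Ringer's at about pH 6.9 for 15 to 30 minutes, which drives lysosomes outward. Poor dispersal despite extra kinesin would suggest inactive motors or tethering, which could be the more interesting story.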